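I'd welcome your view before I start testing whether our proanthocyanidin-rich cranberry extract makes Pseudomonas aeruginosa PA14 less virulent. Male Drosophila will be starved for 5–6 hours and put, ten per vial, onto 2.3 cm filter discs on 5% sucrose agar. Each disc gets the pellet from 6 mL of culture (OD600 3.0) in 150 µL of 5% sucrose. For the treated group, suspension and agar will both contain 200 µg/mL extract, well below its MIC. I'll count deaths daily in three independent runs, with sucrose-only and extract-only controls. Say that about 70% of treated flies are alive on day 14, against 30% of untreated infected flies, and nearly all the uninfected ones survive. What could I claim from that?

A rise in survival from 30% to 70%, with healthy uninfected controls, indicates substantial protection. The question is whether treated flies simply receive fewer bacteria.

The extract could reduce survival on the discs, since an MIC measures growth in broth rather than persistence on sucrose. However, each disc carries roughly ten billion cells and only 30 µg of extract in the suspension, with more diffusing from the agar. Explaining the benefit would probably require a severalfold or greater loss of viable cells, which is unlikely at a concentration well below the MIC against so dense an inoculum. Plating disc washes over the first few days would confirm this.

Astringent proanthocyanidins might also discourage feeding. Starved flies have no other food, though, and normal survival on extract alone argues against severe avoidance. A modest reduction remains possible and could be checked by counting bacteria in flies after the first day.

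The supportable claim is that a sub-inhibitory concentration of the extract protects Drosophila from lethal oral PA14 infection, consistent with reduced virulence. Because flies and bacteria are both exposed, a host contribution is not excluded. Comparable bacterial loads alongside reduced virulence factor activity would support direct action on the bacterium.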